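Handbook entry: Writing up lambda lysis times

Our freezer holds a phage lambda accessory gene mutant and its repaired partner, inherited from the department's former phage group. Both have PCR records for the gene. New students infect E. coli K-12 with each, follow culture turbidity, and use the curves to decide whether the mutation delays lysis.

Such curves come from stocks that have been repeatedly plaque-picked, regrown and relabelled. Partners can end up separated by a dozen or more protein-altering mutations, although the odds are unknown.

1. Sequence both working lysates end to end, because PCR records cover only the target.
2. Compare their variants against one reference, because anything unshared could shift lysis in every replicate.
3. Credit the mutation if nothing else differs, since the control is then valid.
4. Otherwise, rebuild from one clone and sequence again before retesting, because new pairs also acquire changes.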